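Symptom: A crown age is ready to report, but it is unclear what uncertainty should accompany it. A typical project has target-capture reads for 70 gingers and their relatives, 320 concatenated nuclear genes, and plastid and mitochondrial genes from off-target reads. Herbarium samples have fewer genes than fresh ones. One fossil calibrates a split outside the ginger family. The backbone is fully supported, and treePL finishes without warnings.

The usual remedy is to date bootstrap trees and quote their interval, but resampling sites or genes carries the same assembly, alignment and filtering into every replicate. Those choices can be the largest source of uncertainty.

Cause: Crown age is roughly calibration age × crown depth / calibrated node depth, with depths in substitutions per site. Processing that disproportionately affects distant outgroups or incomplete samples can change this ratio. Ages can move by tens of percent while the backbone stays intact.

Fix: Rebuild the matrix and date it again. The first three steps matter most.

1. Align identical loci and samples by at least two sound methods, one codon-aware. If you are revisiting an earlier analysis, reproduce its pipeline too.
2. Filter each alignment at three levels suited to your recovery, such as 15%, 50% and 80% of genes per sample. Retain the taxa defining the ginger crown and the calibrated split.
3. For every version, re-estimate branch lengths, cross-validate smoothing and date bootstrap replicates under the same calibration.
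4. Date the plastid and mitochondrial data separately, treating slow, patchy mitochondrial genes cautiously.
5. If intervals fail to overlap, compare depth ratios and inspect outgroup alignments and long terminal branches. Change one processing step at a time, and repeat on shared taxa, since filtering also alters sampling.
6. Vary the calibration age and clock model for the preferred, youngest and oldest versions.
7. Tabulate all ages and intervals, choose a preferred one by data quality, and lead with the spread across defensible runs. Call it a sensitivity range, since it is not a 95% interval.

Limits: Evidence on the size and direction of these shifts is thin, so measure your own and apply no correction factor. Expect less movement if calibrations tightly bracket the crown. Until the runs finish, describe the age as liable to change substantially.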